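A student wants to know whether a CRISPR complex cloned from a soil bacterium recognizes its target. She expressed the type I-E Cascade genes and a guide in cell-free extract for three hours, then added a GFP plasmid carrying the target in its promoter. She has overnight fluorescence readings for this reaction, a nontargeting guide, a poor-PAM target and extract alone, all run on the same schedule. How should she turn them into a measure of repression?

The effector here is Cascade, which can block transcription by staying bound to DNA. A head start can erase repression by type III-A Csm, which calls for adding all plasmids together, but it strengthens repression by Cascade. Her schedule can stand.

Each reading is background plus reporter signal. Subtracting extract alone isolates that signal, and dividing by the corrected control gives the fraction remaining: (targeting − blank)/(nontargeting − blank). She should calculate this for the poor-PAM target too, since pre-expression can also reveal weak binding. A much lower ratio for the intended target supports PAM-dependent recognition.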